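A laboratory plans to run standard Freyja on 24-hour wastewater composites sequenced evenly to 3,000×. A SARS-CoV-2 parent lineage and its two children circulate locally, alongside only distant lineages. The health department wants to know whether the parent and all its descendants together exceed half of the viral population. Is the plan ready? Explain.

Model answer: Sampling at an unrepresentative hour is a common worry, which the full-day composites address.

The fit gives each close relative one fixed description, and errors in such descriptions pass into the fitted amounts. Genomes that share a neighbour's mutations can thus move abundance between parent and child, regardless of depth. Reporting them separately would call for fitting haplotypes from the full tree.

That transfer may well happen here, but it changes an answer only when it crosses a reporting boundary. All the close neighbours lie inside the requested total, so whatever the parent loses to a child is still counted.

The plan is ready. Run the standard barcodes, add the parent to all its descendants, and compare the sum with 50%.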